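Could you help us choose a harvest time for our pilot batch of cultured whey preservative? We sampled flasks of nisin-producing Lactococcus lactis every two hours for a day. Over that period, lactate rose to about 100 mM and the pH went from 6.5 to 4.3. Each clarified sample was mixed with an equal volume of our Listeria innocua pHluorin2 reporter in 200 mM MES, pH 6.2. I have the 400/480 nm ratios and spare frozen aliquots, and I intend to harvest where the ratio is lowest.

Your samples grow more acidic and richer in lactate along the very time axis you want to optimize. The late ones could dim the reporter and obliterate its two peaks despite the MES, either mimicking activity or hiding it. Your lowest ratio may therefore mark the wrong hour.

1. Thaw the aliquots and bring all to pH 6.2 with NaOH, keeping final volumes equal.
2. Repeat the assay for 30 minutes, including sterile whey, 10 µg/mL nisin and neutralized non-producer supernatant.
3. Excite at 400, 440 and 480 nm, reading at 520 nm. Keep only wells whose middle reading is below the average of the outer two. Check the pH of the rest and rerun them.
4. Scan a late sample on the reporter with and without neutralization, since we do not know how general this effect is.
5. From valid ratios, plot percent intact, 100 × (R − Rnisin)/(Rwhey − Rnisin), against time. Where it bottoms out, compare serial dilutions.

Choose the earliest time with maximal activity, and verify it in a fresh culture before booking the pilot run.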